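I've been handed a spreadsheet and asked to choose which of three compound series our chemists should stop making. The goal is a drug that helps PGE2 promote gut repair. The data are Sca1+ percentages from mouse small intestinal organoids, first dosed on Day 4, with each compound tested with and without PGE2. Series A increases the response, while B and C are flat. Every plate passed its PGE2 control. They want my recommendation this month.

The natural first move is to rank the series by their gain over PGE2 and cut B and C. But by Day 4, the burst of YAP activity that occupies roughly the first three days has waned. A series that maintains YAP without starting it could look completely inert. The passing controls don't help me, because PGE2 still induces Sca1 at that age. Series A might simply activate YAP directly or use another pathway.

Before recommending cuts, I'll request representatives of each series at unchanged doses. They will go in on Day 1, be refreshed with or without 500 nM PGE2 on Day 2, and be read on Day 3. I want age-matched vehicle wells and 500 µM melatonin as a reference enhancer. I'll rank on (combination − PGE2 alone) − (compound alone − vehicle) across biological replicates, checking Clu and cell death too.

I'm extrapolating from one compound at a high concentration, so B and C may really be inactive. Until the repeat, I'll label them "negative on Day 4; untested during early YAP activity."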